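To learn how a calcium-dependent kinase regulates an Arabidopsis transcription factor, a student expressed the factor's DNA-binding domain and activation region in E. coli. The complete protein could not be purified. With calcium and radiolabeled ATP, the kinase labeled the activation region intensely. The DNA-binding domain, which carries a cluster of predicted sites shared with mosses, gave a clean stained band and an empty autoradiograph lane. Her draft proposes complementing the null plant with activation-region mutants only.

The draft excludes the DNA-binding domain too early. Staining shows that the polypeptide is present, but it may have folded in a way that conceals its sites. Such a fragment can be completely negative while a smaller part of it is phosphorylated well. The frequency of this problem is not established, so a direct test is worthwhile before she raises plants.

She should center a construct of about 120 residues on the conserved cluster, even though this means cutting into the domain. Its ends should fall in predicted loops and leave room around each site. She should note its solubility, assay it beside the original with inactive-kinase, tag-only, and no-substrate controls, and compare signal above background per mole. An insoluble blank calls for new boundaries, whereas blanks from short, soluble versions justify setting the region aside for now.

If either length labels reproducibly, the conserved sites belong in the complementation experiment, since the activation region's intensity does not measure biological importance. She should confirm the residues by alanine substitution and seek their phosphorylation in plant extracts, as a cut domain can expose normally inaccessible sites.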